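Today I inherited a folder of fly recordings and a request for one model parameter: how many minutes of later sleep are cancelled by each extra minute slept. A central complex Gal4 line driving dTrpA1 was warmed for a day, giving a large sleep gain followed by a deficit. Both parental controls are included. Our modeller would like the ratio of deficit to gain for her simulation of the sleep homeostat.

That ratio only means repayment if the gain causes the deficit. The driver may also label ventral nerve cord neurons that lower later sleep independently, and the parents would never reveal it. Evidence for this is slim, but my whole numerator is at stake.

Provided the target lacks tsh, I will repeat the experiment with and without tsh-Gal80, including both parental controls in each condition. Identically acquired GFP images must show the cord cleared and the brain target retained. All flies will run together, with the original sex and lighting, through baseline at 22°C, 24 hours at 29°C and a full recovery day.

For each phase I will compute (experimental sleep − its baseline) − (control sleep − its baseline) and test the Gal80 difference directly.

If a comparable gain survives without the deficit, I will tell her that the original ratio does not measure homeostasis. If both disappear, I cannot credit the brain target alone. If both survive, I will supply the ratio from the Gal80 flies, marking homeostasis as an assumption.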